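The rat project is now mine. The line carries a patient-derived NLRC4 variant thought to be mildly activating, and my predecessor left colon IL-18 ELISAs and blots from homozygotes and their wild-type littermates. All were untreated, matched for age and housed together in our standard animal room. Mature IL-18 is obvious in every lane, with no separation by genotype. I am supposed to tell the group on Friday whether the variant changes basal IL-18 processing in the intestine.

I cannot call this negative yet. All these rats carry gut flora, which may induce enough IL-18 to drown out a weak variant. Housing them together only gave them the same background. Removing the flora should leave wild types with very little, whereas cleavage driven by the variant could continue.

I will check serum IL-18 first and ask about germ-free rederivation of heterozygotes, which will take months. Their offspring would supply both genotypes, kept in isolators and screened by culture and 16S PCR. Matched rats from our room would complete the four groups and guard against an effect that needs microbes.

I will freeze flushed whole ileum and colon, assay them together per milligram of protein, and blot each rat separately, requiring more cleaved IL-18 in mutants. For each segment, I will test the germ-free genotype difference minus the standard-room difference.

I am extrapolating from limited mouse evidence, so I must confirm that germ-free wild-type rats actually lose most of their IL-18. On Friday I will present the question as unresolved.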